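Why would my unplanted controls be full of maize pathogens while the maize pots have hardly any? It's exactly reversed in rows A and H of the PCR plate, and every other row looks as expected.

Most likely the samples in rows A and H have the wrong identities. A clean reversal confined to two rows points to a handling or labelling swap, since contamination or edge evaporation wouldn't neatly exchange the profiles. I'd consider these causes, in order:

1. The two rows were exchanged or loaded backwards. This is easy with strip tubes, either for DNA or index primers. If controls and maize alternate along a row, reversing a strip would also invert the treatments. Check tube labels, bench notes and any plate photos.

2. The sample sheet is wrong. The indexes or names for A and H may have been pasted into each other's positions. Compare the sheet with the bench map and the index kit layout, then correct it and demultiplex again if needed.

3. The whole plate was rotated or flipped in the map. A 180 degree rotation puts A1 at H12, but it also exchanges B with G, C with F, and D with E. Those rows could still look right if the exchanged wells share a treatment, so check whether your layout would hide this. If so, the whole plate needs remapping.

Start with the sample sheet, as that takes minutes. Then see where any blanks or mock communities ended up, because a blank with a full community and a nearly empty sample well can reveal the exact swap. If your primers amplify plant DNA, maize reads in the supposed controls are another useful clue.

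If the records don't settle it, repeat the PCR and sequencing for both rows from the original DNA tubes, with a few inner wells for comparison. Should the reversal persist, extract again from stored soil, as the swap may have happened earlier. Relabel only with independent evidence, and otherwise exclude those rows and report why.

Next time, randomise treatments across the plate and place blanks asymmetrically so that orientation errors are obvious.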